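Dear student,

Seeing the skeleton light up on a PET scan, you might decide that injected, radioactively tagged cells had migrated into bone. Much of that signal can be bare metal, spilled by dying cells and carried there in the blood. Researchers counter this with a drug that binds the loose metal for excretion.

A detector counts a durable tag whether or not it is still with its carrier, which brings me to your project.

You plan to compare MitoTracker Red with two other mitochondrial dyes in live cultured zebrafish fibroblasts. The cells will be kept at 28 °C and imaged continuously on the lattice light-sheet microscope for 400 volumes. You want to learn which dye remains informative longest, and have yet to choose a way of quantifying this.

Your tags may also survive separation from their carriers. Mitochondria injured by light would correspond to the dying cells, and the endoplasmic reticulum to bone. That transfer occurs in mammalian cells under structured illumination, where total fluorescence can even increase. Your gentler illumination may or may not provoke it, but if it does, whole-cell readings could favour the wrong dye.

We have no established drug for clearing escaped dye, so separate it by position. Segment mitochondria afresh at every time point, subtract background, and plot their fractional retention alongside the whole cell's. Watch for cytoplasmic signal rising relative to mitochondrial signal, and check any rise against a reticulum marker. Record resolvable swelling separately, and compare the dyes by final mitochondrial retention and the number of volumes before it falls to 80%.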